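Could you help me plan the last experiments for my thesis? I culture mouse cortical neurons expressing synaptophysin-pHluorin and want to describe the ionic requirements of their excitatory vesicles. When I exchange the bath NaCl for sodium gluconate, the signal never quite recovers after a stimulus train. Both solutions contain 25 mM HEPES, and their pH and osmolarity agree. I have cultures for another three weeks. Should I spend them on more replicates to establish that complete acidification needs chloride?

Spend them on varying the solutions first. Once chloride is low, the final vesicle pH can depend on how much buffer was internalised, so identical HEPES need not have identical effects. Your incomplete recovery may resolve with less HEPES or with methanesulfonate, which does not buffer. The evidence is narrow and hippocampal, so your cortical cells need their own test.

Prepare six baths by crossing chloride, gluconate and methanesulfonate with 5 and 25 mM HEPES. Introduce each just before recording, and set aside boutons labelled by a luminal VGAT antibody. Since substitution shrinks responses, set baseline to zero and the end of the train to one. Fit exponentials with the offset free.

Next, obtain rates independent of retrieval. Rapidly perfuse pH 5.25 MES saline as the train ends and fit the protected signal's decay at about five frames per second. Quench unstimulated cells to check background and exchange time.

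Claim only what survives both substitutes and both HEPES levels, which I expect to be slower acidification. If recovery stays incomplete throughout, examine retrieval, free calcium and a true chloride requirement.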